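Direct conversion is meant to turn other cell types into dopamine neurons. A standard medium and drug cocktail, also used on fibroblasts, gives few such neurons from glial progenitors. They respond much better in another medium without the cocktail, possibly because close relatives of neurons need less persuasion.

Respiration assays can similarly undersell fat cells adapted to 31°C. Measured at that temperature, they reach a higher maximum than control cells. Measured at the conventional 37°C, they may show no advantage, for reasons still unresolved. What connects these cases is that a result reflects both the candidate and how well the chosen conditions suit it.

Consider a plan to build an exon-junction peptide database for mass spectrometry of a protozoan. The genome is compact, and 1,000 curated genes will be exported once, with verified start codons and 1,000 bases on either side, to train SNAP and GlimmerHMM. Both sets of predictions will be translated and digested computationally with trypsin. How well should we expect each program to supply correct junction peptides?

A single preparation is serving two tools of different design. Unless their working ranges coincide, one will operate further from its best. The finders correspond to the cell types, and the flanking DNA to the medium or temperature.

The direction has to come from experience with these programs, which is limited. Expect GlimmerHMM to be near its best, but SNAP to fall as much as ten points below its exon sensitivity and specificity at 250 bases. It would supply fewer real junctions and a larger share of false ones. The mechanism is unknown.

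Flank length can be as influential as training-set size, and should be set individually for each finder. Train both on identical genes with 250-, 500- and 1,000-base flanks. Judge them on separate tuning genes, requiring both exon boundaries to match, because whole-gene scores can conceal the loss. Confirm on a reserved chromosome, then build the database from each program's best model.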